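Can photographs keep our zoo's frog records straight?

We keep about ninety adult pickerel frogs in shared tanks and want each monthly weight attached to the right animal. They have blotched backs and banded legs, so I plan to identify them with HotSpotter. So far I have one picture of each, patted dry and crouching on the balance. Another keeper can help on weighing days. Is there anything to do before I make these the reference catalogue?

Best answer: That catalogue could leave you with unrecognised frogs and weights filed under the wrong animal. Crouching hides the leg bands, and muscles and skin bumps throw small shadows that the software treats as markings. Drying and shading do not remove these shadows.

Retake the pictures with each frog held underwater. Submersion removes most shadow and shine, while holding keeps the same leg markings visible every month.

1. Rinse the frog in a separate tub.
2. Pour just enough clean, amphibian-safe water to cover it into an unpatterned tray. Renew it whenever you see bubbles or debris.
3. Ask your colleague to hold the ankles and briefly submerge the animal, back upwards. The hind legs should be drawn gently backwards, untwisted and slightly bent, with no fingers over the lower-leg bands.
4. Screen off direct light and disable the flash. Once the surface settles, photograph the entire frog with the camera square to its back.
5. Keep the best frame. Since skin can lighten or darken between weighings, save several exposure curves and use whichever reveals the blotches best.
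6. Orient every image alike and select the body and legs, accepting fingertips in the selection if cropping would lose pattern.

The evidence for this comes from agile frogs over short periods, so check it on your species. Query independently verified repeat pictures against a full-sized catalogue holding one true match each. Divide the number of true matches ranked worse than k by the number of pairs queried. This false rejection rate, at k = 1, 10 and 20, tells you how many suggestions to inspect. Examine failures for features matched on shadow or background, and give the keepers some queries with no match to reveal false acceptances.

When working alone or with a frail animal, photograph it loose in the water and review at least ten suggestions.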